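Why does an effect sometimes carry on after its cause is removed? Certain vaccine additives stop cultured immune cells from dividing by inducing nitric oxide. Yet preventing its production helps little, because the same additives also induce a prostaglandin that holds the cells back.

Nerves offer another example. A moderate dose of lidocaine makes them release a peptide by way of two ion channels. Triple the dose, and even nerves without those channels respond. Each time, an understudy keeps the performance going.

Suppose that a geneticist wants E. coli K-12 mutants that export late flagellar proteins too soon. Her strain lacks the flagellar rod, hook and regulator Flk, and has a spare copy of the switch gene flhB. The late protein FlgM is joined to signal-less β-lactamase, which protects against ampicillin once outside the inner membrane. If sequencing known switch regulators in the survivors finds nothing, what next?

Her test also sees only the finish, so excluding one way of reaching it leaves the others to take the credit. The spare gene, like the inhibitor or the missing channels, removes the leading explanation. She might mistake what remains for undiscovered regulators.

In the related Salmonella, about half such survivors can be secY (prl) mutants, in which the general export channel, Sec, accepts the unchanged reporter. Others have partly defective flagellar pores, which let the molecular ruler FliK flip the switch with nothing to measure, probably by slowing its passage.

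E. coli may differ, so she should test for both. She should disable flagellar export by deleting fliP in each survivor. Continued resistance sends her to secY. Lost resistance sends her back to the original isolate, to sequence the pore genes fliQ, fliP and fliR.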